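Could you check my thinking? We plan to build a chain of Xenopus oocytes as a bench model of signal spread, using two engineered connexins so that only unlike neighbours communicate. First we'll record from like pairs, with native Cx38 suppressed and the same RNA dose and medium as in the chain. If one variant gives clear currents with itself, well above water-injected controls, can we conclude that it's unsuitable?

Whenever a screen disqualifies a protein, I ask whether it was tested where it will work, since behaviour can change between hosts. For unknown reasons, an engineered connexin can self-couple in oocytes without detectably doing so in mammalian cells. Someone building a mouse circuit should therefore let mammalian tests decide on redesign.

That mistake requires a change of host, and you have none. Your chain consists of the very cells you're testing, prepared in the same way, so a variant that joins like pairs will also join like neighbours. Yes, you could call it unsuitable. Replace or redesign it, and screen its successor in oocytes too.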